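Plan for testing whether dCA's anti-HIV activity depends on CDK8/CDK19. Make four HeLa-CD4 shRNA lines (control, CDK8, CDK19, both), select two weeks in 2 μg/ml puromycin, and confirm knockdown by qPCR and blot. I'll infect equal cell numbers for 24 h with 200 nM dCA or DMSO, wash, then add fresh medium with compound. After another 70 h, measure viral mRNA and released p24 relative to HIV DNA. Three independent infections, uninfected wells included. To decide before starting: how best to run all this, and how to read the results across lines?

A cell entering this assay has already spent two weeks dividing with reduced kinase levels, and now faces four days of drug and virus. Sickness could lower viral output, but HeLa cells generally tolerate CDK8/19 loss, and 200 nM dCA is well below its usual micromolar cytotoxic range. Toxicity is unlikely to imitate severalfold inhibition, particularly after normalisation. Counts and viability in the uninfected wells will check this.

The same cell may escape knockdown or retain enough kinase to function. Confirming depletion at infection and harvest addresses escape, while reduced interferon-gamma-induced STAT1 Ser727 phosphorylation would support functional loss. The double line matters most because the two kinases can substitute for each other.

After entry, the virus integrates and begins Tat-driven transcription, with dCA restored promptly after washing. If infection spreads, dCA will also reduce HIV DNA, so normalised values may understate the total inhibition. This affects the magnitude but should preserve the comparison between lines.

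The plan can proceed. Seed for three to four doublings, remove puromycin beforehand, use one DNase-treated virus stock, and report raw RNA, p24 and DNA per cell alongside the ratios. Compare dCA with DMSO within each line, then compare those fold changes. Dependence predicts that double knockdown itself lowers expression per HIV DNA and shrinks the drug's further effect. The likelier result, given dCA's action on Tat, is largely preserved baseline expression and similar inhibition in all four lines, supporting CDK8/19 independence to the extent that depletion was effective.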